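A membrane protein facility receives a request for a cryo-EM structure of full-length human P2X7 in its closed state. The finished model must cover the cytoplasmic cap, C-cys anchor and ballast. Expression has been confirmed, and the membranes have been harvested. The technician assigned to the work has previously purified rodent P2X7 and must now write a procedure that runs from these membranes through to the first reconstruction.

**Question 1. What would be wrong with a map obtained quickly by reusing the rodent procedure?**

It would probably show little or none of the requested cytoplasmic region. Rodent extractions use 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS), whereas the human ortholog needs about twice as much CHS. A shortage weakens density before the first transmembrane helix and after the second. Everything else looks much the same, so there may be no warning until reconstruction.

**Question 2. What procedure should the technician write?**

The essential change is to extract with 17 mM CHS.

1. For a 50 mL extraction, prepare a stock containing 1.02 g DDM and 517 mg CHS Tris salt, and sonicate until dissolved. Ready-made 5:1 and 10:1 mixtures contain too little CHS.
2. Homogenize the membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol.
3. Add the stock to reach **40 mM DDM and 17 mM CHS**.
4. Working at 4 °C, mix for 90 minutes, then centrifuge for one hour at 186,000 × g. These are conventional settings.
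5. Affinity-purify the supernatant in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS.
6. Carry out size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM, then prepare grids.

**Question 3. How can the technician tell whether it worked?**

He should sort an early dataset by 3D classification, seeking classes that share extracellular and transmembrane features but differ in cytoplasmic density. The share of particles in the complete class lets him compare preparations. If many are incomplete and a gel shows no cleavage, he should reconsider CHS before assuming the domains are naturally mobile. This check matters because 17 mM comes from qualitative experience, and neither the lowest effective concentration nor the best one is known.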